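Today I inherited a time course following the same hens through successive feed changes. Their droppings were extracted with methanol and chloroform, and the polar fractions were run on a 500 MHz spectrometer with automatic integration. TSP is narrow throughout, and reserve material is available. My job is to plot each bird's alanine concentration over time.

Plotting the automatic integrals could turn changing background into an apparent alanine trend. Narrow TSP doesn't exclude broad underlying signals, and each hen's background may shift with feed.

If overlaid baselines diverge at 1–5 ppm, I'll run matched aliquots from every feed through rinsed 3 kDa filters. For the original spectra, I'll subtract each point's local minimum within ±W, re-zero on the empty first sixteenth, and reintegrate away from water. I'll start W at 175 Hz, which may not suit hens, and choose one width matching the filtered baselines. Validation is thin, so I'll check alanine by standard addition.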